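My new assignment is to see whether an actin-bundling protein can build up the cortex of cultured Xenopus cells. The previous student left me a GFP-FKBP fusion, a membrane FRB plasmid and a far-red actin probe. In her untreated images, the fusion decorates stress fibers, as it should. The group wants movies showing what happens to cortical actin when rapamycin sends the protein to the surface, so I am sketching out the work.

Those stress fibers matter. Rapamycin can only capture molecules that reach the anchor, and mine may be stuck on filaments. An unchanged cortex would then tell me nothing. Photobleaching would not settle this, because a protein can look mostly mobile and still recruit poorly.

I will therefore start by expressing all three constructs with free FKBP in red and adding only rapamycin. Should both proteins relocate, I can use that simple treatment. Should neither, I will check my stock and anchor. If the red signal leaves my fusion behind, I must take the fibers apart, catch the released protein and let actin grow back.

For that, I will warm the wash medium beforehand, film a baseline, and add latrunculin A to 500 nM and rapamycin to 1 µM. I expect to wait around 15–20 minutes, but my real cues are actin foci about a micron across and GFP at the cell outline. The foci can vanish within several minutes, so frames should be no more than a minute apart.

Then come three washes in roughly three minutes, with 1 µM rapamycin in each and no latrunculin. The last wash stays on. I cannot step away, because filaments start returning in two or three minutes. I will record straight through the next half hour or so. A second dish gets the same handling minus rapamycin.

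In the GFP and actin channels, I will divide the mean of the outermost 1 µm by the cytoplasmic mean. I will read both means too, since a dimmer interior can masquerade as a richer cortex.

This recipe has only slim support, from overexpressed DAAM1, so I will adjust dose and duration until my frog cells disassemble and recover reliably. It probably will not loosen attachments to anything but actin. Even a clear gain would only show an effect during regrowth, and I would need mutants to explore the mechanism.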